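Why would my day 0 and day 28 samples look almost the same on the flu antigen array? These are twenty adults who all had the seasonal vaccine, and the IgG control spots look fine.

My best bet is that pre-existing antibody is saturating the spots at your serum dilution. Adults have years of flu infections and vaccinations behind them, so day 0 can already be near the plateau. Good IgG controls show that the secondary and scanner work, but say nothing about whether the antigen spots are in range.

Look first at the raw haemagglutinin (HA) intensities. If they are near 65,000, rescan at lower gain. Spots can also run out of binding capacity well below that, so titrate three or four pairs in fourfold steps from 1:100 to 1:102,400. If the days separate on dilution, rerun everyone at two dilutions in that range, keeping each pair on one slide.

Next, check that you are looking at the right antigens. The rise is mainly against HA from that season's vaccine strains, while nucleoprotein and M1 often barely move, so averaging across the array hides it. Mismatched or poorly folded HA can miss it too. A known responder pair or a conformation-sensitive monoclonal will test this, and the fix is matched, trimeric HA.

The analysis can also erase a real response. Quantile or median normalisation assumes most spots are unchanged, which is unsafe on an all-flu array. Go back to background-subtracted values and plot each person's log2 fold change for each vaccine HA against their baseline. Check the sample map while you are there.

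Finally, the responses may really be modest, particularly in older or annually vaccinated people with high starting titres. You would then expect rises mainly in those who started lowest, though no rise in any of twenty would be surprising.

If it remains unclear, run haemagglutination inhibition or an endpoint ELISA against the vaccine strains on six to eight pairs. Fourfold rises there point to the array, while flat titres suggest that the array is telling the truth.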